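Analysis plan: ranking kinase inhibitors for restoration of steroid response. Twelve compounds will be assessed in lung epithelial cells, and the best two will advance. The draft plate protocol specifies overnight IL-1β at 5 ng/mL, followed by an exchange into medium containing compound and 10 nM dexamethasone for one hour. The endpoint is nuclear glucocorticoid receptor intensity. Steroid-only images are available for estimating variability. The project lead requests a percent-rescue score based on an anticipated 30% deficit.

Scoring against an assumed 30% deficit would make inactive compounds look fully restorative. That deficit requires IL-1β both overnight and during the challenge. The drafted exchange removes it, so expect roughly the steroid-only signal without any compound.

We will therefore add IL-1β again with dexamethasone and retain a washout arm for comparison. Rescue will be 100 × (compound arm − continuous IL-1β arm) / (steroid-only arm − continuous IL-1β arm). Because the anticipated deficit rests on one cell line, ranking will proceed only once independent experiments confirm a clearly positive denominator.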